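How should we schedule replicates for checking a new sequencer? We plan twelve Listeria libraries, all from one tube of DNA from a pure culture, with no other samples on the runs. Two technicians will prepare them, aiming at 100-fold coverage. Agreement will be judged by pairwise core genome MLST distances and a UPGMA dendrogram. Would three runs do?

Shallow sequencing often spoils allele calls, but your depth is ample.

Grouping almost identical profiles by distance can mislead when they have different origins. In outbreak work, a relative from another producer may be closer to some members than their fellows are, and get counted among them. That requires an outsider, and real diversity for it to hide in. Your single tube supplies neither, so any allele difference is technical, and a plain count measures just what you want.

Three runs make a reasonable first check. Put four libraries on each, two from each technician, so that operator and run effects can be told apart. Report pairwise differences and uncalled loci, expect distances at or near zero, and display them with UPGMA as usual.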